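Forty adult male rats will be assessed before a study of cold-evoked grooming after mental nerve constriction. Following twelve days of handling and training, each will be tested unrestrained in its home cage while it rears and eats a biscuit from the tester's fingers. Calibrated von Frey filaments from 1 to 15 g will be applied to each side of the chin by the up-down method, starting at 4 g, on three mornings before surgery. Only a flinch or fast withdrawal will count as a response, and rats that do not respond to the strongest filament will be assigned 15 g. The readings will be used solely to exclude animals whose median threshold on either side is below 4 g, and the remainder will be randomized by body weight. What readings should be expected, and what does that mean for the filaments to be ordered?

A rat that is rearing for a biscuit has a strong reason to keep its head where it is. Feeding tends to suppress withdrawal responses, twelve days of handling will have reduced startle, and only a flinch or fast withdrawal counts. The chin is very sensitive to touch, but feeling a filament is different from recoiling from it. I therefore expect many of these uninjured animals, probably most, to go from 4 g to the top of the series without responding and be assigned 15 g.

That would be a ceiling, with the true thresholds unknown. Would anything be lost by not knowing them? If the readings were baselines for measuring a change after surgery, the ceiling would hide part of that change. Here they only decide whether a rat falls below 4 g, and animals with thresholds of 16 g and 40 g pass alike. Randomization uses body weight, and the study's outcome is cold-evoked grooming, so the tied scores affect neither.

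Stiffer filaments would thus add no useful information, and they could push the head aside or irritate skin that will later be tested with cold. At the other end, filaments lighter than 1 g would only grade animals already due for exclusion. The series starts at the cutoff and has steps on both sides, which puts its resolution where the decision is made.

I also have to consider whether the biscuit could conceal a mildly sensitive rat. It could, but the screen can still catch animals that recoil from light force under a standard condition, and randomization will spread any missed ones between groups without systematic bias. Taking the median of three mornings keeps one jumpy or distracted session from deciding an animal's fate.

I expect readings clustered at or near 15 g, with few exclusions, though I am less sure of the exact proportion at the ceiling than of the screen's adequacy. I would order the planned 1 to 15 g set and run the assessment unchanged.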